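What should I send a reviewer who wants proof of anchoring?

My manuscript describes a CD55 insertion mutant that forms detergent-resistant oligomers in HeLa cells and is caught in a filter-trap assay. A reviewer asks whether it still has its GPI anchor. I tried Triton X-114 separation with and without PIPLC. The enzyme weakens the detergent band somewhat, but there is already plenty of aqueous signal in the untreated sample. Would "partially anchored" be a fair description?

Triton X-114 sorts proteins by the hydrophobic surface they expose, so an anchor enclosed in an aggregate can go unnoticed. Your untreated aqueous signal therefore does not establish partial anchoring.

Repeat the assay in this order:

1. Denature before partitioning, using 120 µL each of lysate and 6 M guanidine hydrochloride (45 minutes, room temperature).
2. Add Triton X-114 in PBS, 150 µL at 2% plus 1,000 µL at 0.1%, and separate at 37°C.
3. Aspirate the aqueous phase completely, then dissolve the approximately 50 µL remainder in 550 µL of cold 0.1% buffer. This takes guanidine from around 0.5 M, where PIPLC can be ineffective, to around 0.04 M.
4. Treat with 8 U PIPLC or buffer (2.5 hours, room temperature), repeat the separation, and blot both phases.

Show the reviewer native, denatured, and denatured-plus-enzyme samples. Movement into detergent upon unfolding, followed by loss upon digestion, would justify "carries a GPI anchor." Include an endogenous anchored protein to show that digestion worked, and avoid quoting a fraction, because the procedure has not been validated quantitatively.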